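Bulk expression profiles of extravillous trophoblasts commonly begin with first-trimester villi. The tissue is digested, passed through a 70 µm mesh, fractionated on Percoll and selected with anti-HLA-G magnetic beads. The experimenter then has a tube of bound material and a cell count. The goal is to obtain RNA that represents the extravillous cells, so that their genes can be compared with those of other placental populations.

Before lysing anything, put the eluate under a microscope and separate the small, mononucleated cells from the large, multinucleated bodies. The need for this follows from how the sample forms.

Villi are covered by syncytiotrophoblast, which digestion tears into pieces roughly 25–80 µm wide with 5–15 nuclei apiece. Many pass the mesh and the gradient. They are weakly HLA-G positive and can be retained during selection, whether by binding or trapping, so another column may simply retain them again.

Suppose a fraction p of N objects are fragments, each with r times the RNA of one cell. Fragments supply Npr units and cells supply N(1 − p). The syncytial share is thus pr/(pr + 1 − p). Taking r = 10 as an assumption based on nuclear number, a preparation that is 97% pure by count yields almost a quarter syncytial RNA. We must drive p close to zero, and size provides the means.

1. Collect the eluate in about 1 mL of cold buffer and hold it on ice.
2. Score several hundred objects by bright field and Hoechst fluorescence, measuring the diameters of both kinds.
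3. Pipette the fragments out of a thin layer of suspension, saving some as a reference. If they are too numerous, test a mesh near 20 µm, which may also remove large cells.
4. Count again. Zero fragments in 600 objects gives a 95% upper bound of about 3/600, or 0.5%. Set aside material for HLA-G and hCGβ staining.
5. Centrifuge at 300 × g for 5 minutes at 4°C, wash with 1 mL of cold PBS, centrifuge again, aspirate and lyse immediately.
6. Confirm high HLA-G and MMP2, with CGB transcripts far below the reference.

The supporting evidence is narrow, and the mesh and volumes need validating, so track purity and recovery in your own preparations.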